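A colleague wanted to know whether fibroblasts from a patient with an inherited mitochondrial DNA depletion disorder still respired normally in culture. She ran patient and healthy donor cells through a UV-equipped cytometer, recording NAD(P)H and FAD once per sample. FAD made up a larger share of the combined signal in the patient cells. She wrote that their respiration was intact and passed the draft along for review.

The conclusion is premature. Sudden respiratory blockade lowers FAD/(NAD(P)H+FAD), but lasting defects can raise it. Activated mouse B cells with faulty mitochondrial DNA replication do so by keeping NAD(P)H near resting levels. Findings vary among laboratories, and fibroblasts could shift either way, so test yours. Equilibrate quiescent and growing cells from both donors for 45–60 minutes with and without glucose. Read both channels, add oligomycin (titrated around 10 µM), and follow NAD(P)H to a plateau. A clear rise indicates respiration, whereas little change suggests impairment. Confirm by measuring oxygen consumption.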